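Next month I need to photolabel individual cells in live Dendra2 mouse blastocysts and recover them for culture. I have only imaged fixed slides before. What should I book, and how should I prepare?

Book a confocal with 405, 488 and 561 nm lasers, region scanning, a 40x water objective and a 37°C chamber with CO2. Get training and two practice sessions, plus embryo supply and a nearby incubator. Ask for 473 and 635 nm lines and an NA 1.3 objective too, which allow primed conversion without extra optics.

Practise mouth pipetting on spare embryos. Equilibrate KSOM drops under oil in glass-bottomed dishes overnight, with one embryo per small drop to preserve identity. Use M2 for handling outside the incubator.

Convert a small region in the cell's centre, starting with brief pulses at a few percent 405 nm power, then check the neighbours in a stack. If cells above or below turn red, try primed conversion within 50 µm of the coverslip: scan fast with 473 nm (2 to 4 µW) and 635 nm (1 to 2 mW) together, which concentrates conversion at their shared focus. Otherwise minimise blue light, which also converts Dendra2. Culture unconverted and unimaged controls alongside, and choose the lowest dose that leaves visible red and normal development.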